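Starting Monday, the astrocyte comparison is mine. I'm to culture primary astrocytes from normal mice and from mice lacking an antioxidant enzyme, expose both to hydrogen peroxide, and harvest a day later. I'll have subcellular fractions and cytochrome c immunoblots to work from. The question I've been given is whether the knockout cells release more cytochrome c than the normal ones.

I should compare the genotypes by how much cytochrome c their mitochondria lose, unless I can show that the cytosol accounts for it all. Each genotype needs replicate peroxide and untreated dishes. My first choice of calculation is 100 × (1 − treated/untreated) on the mitochondrial signal, scaled to VDAC as long as peroxide doesn't change it. I'll remember that reduced synthesis or degradation can look like release.

My reason comes from N13 microglia. With 24 hours of soluble amyloid β, wild-type cells have slightly less cytosolic cytochrome c than P2X7-low cells, despite a mitochondrial loss around a third larger. They probably export it in microvesicles, but they might simply be more damaged and leaky. That isn't established for astrocytes or peroxide.

So I'll load both fractions at equal cell equivalents and set cytosolic gain against mitochondrial loss. Any gap would reveal missing protein without explaining it. Only agreement in both genotypes, with noise well below the difference I'm after, will justify using cytosol alone. Until then, mitochondrial loss is my readout.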